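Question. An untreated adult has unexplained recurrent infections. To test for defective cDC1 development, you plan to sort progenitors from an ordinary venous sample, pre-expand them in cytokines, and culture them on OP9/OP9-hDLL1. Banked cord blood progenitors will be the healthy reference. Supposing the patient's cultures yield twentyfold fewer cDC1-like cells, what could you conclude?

Model answer. Suppression by medication is the obvious concern, but the patient is untreated. However, the samples differ in tissue source as well as health. When culture conditions favour one source, normal cells from another can look defective.

Here the protocol suits the cord blood reference. Even healthy progenitors from non-mobilized adult blood can fail to expand without feeders and grow poorly on OP9-only stroma, probably for lack of growth support. The shortfall therefore wouldn't establish a developmental defect.

Use non-mobilized healthy adults as controls, and omit pre-expansion. Plate 1,000 progenitors per well directly on 3,000 irradiated feeders, comprising human bone marrow mesenchymal stromal cells and OP9-hDLL1 at 3:1, with the differentiation cytokines. Healthy cells can then expand about 100-fold, giving roughly tenfold more live cells than on OP9/OP9-hDLL1 and proportionally more cDC1-like cells. Since laboratories' findings vary, confirm that the adult controls grow and differentiate before interpreting any deficit in the patient.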